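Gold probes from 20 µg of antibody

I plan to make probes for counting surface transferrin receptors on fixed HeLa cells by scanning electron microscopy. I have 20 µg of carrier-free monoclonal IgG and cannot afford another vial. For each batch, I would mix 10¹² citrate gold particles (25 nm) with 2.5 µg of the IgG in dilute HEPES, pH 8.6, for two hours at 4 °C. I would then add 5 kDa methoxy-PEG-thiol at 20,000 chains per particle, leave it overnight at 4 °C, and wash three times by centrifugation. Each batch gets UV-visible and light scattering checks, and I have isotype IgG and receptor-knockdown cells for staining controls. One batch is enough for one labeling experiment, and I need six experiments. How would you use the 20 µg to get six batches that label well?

Six batches use 15 µg, which leaves 5 µg to find out whether the recipe works. Each batch offers about ten IgG molecules per particle, on roughly 2,000 square nanometers of gold. That is a reasonable loading, although only some will adsorb with a binding site facing outward. Dilute buffer at pH 8.6 is also reasonable for many IgGs.

The PEG step worries me more. You are adding about ten chains per square nanometer, several times what the surface can hold. The PEG attaches through a strong gold and sulfur bond, while your antibody is simply adsorbed, so an overnight incubation could displace some of it, although results on this differ between laboratories. A dense 5 kDa layer is also about as tall as an IgG and could screen antibodies lying flat. I consider this a real risk, though its size depends on your monoclonal.

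Your physical checks would probably miss it. Particles coated only with PEG can give a sharp spectrum, a larger diameter and excellent stability, just like good probes. Isotype particles and knockdown cells reveal nonspecific binding, but both would look reassuringly blank with an inactive probe. Only binding to receptor-positive cells shows that the antibody still works.

Simply cutting the PEG could mislead you too. Less protected particles may clump, stick to cells or get lost during washing, so raw counts could reflect stickiness or recovery as much as antibody activity.

I would first use about 0.5 µg for ordinary immunofluorescence on cells fixed exactly as for SEM, to confirm that the epitope survives. Then adsorb 2.5 µg onto one batch of gold and split it four ways. Give three portions 1,000, 4,000 or 20,000 PEG chains per particle, and block the fourth with BSA alone. After washing, match their particle concentrations by absorbance and label normal and knockdown cells in small droplets. Choose the coating that gives the most single particles on normal cells while keeping knockdown counts low. Only then commit the 15 µg, making each batch fresh by that recipe, with 2 µg left in reserve.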